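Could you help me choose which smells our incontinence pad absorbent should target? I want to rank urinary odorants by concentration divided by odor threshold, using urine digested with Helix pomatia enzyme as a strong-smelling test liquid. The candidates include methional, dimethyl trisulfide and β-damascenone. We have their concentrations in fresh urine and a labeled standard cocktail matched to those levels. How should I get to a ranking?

Make a second cocktail first, or your ranking may rest on out-of-range readings. Although these compounds lack obvious conjugation sites, expect digestion to multiply methional by about ten, the trisulfide by fifteen and damascenone by thirty. After incubation, add each standard at fresh concentration × urine volume × its multiplier. Calibrate from 1:5 to 5:1 analyte to standard. These multipliers are tentative, particularly for damascenone, so test several digests and tune every candidate's spike toward 1:1. Then divide the in-range concentrations by their thresholds and rank them.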